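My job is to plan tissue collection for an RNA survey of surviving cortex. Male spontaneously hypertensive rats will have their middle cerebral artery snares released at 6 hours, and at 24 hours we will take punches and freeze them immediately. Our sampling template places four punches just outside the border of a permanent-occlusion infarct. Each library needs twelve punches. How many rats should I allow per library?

RNA decay on the bench would be most people's concern, but immediate freezing takes care of it.

Three rats is the arithmetic answer, provided that every punch is usable. That depends on a boundary drawn from an insult that was never reversed. Such a boundary is an outer limit only if reversal does no damage, and a system that has been deprived for hours may not tolerate being resupplied.

If reflow extends the lesion, some of my punches will contain infarct. I would either run short of material or describe dying tissue as the surviving cortex's response.

In this model, release at 6 hours can make the 24-hour infarct about 50 percent larger than permanent occlusion does. The agreement between permanent occlusion and release at 2 to 4 hours offers no protection against that. Other groups' findings are mixed, and a volume cannot tell me where the border lies, so I must look.

I will stain pilot brains from both conditions, confirm reflow in the released ones, and redraw the template around the 6-hour lesion. Then I will divide twelve by the usable punches per rat, round up, and verify each sample against an adjacent stained section.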